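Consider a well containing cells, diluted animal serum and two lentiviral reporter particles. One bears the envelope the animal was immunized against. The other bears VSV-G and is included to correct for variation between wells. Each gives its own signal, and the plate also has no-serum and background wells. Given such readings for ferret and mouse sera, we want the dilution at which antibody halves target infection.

Let t and s be the fractions of target and standard that remain infectious in serum. Let w describe shared well effects, such as cell number. After background subtraction, the signals are

T = T₀ × w × t and S = S₀ × w × s,

where T₀ and S₀ are the no-serum signals. Dividing removes w:

(T/T₀) / (S/S₀) = t/s.

The ratio therefore equals t only when s = 1. If s were 0.5, a true infectivity of 25% would appear as 50%. Inhibiting the standard makes the serum look weaker.

It is tempting to set s = 1 because the animals never met VSV. However, ferret serum can neutralize VSV-G nonspecifically, even after heat inactivation and receptor-destroying enzyme. Thus s may be low in concentrated serum and approach 1 on dilution. The ratio cannot reveal this, so s must be measured separately, which gives the procedure.

1. Choose an envelope likely to have s = 1. Begin with RdPro, derived from RD114, for ferrets. Either suits mice, although VSV-G is easier to produce. Try both for other species.
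2. Titrate several immune and pre-immune sera against the candidates, using the assay's own cells, backbone and treatment. Include the whole range, particularly the highest concentration.
3. For each virus, compute 100 × (serum reading − background) / (no-serum reading − background).
4. Require control values near 100% without a dose trend, taking the tolerance from no-serum replicates. Then fix expected curves and criteria, revisiting them when serum source or treatment changes.
5. Diagnose departures. Loss of VSV-G alone, with the target spared by pre-immune serum, leaves the independently normalized target titer valid. Loss of both controls suggests toxicity or general inhibition. Pre-immune inhibition of the target suggests residual inhibitors or earlier exposure.
6. If inhibited VSV-G is the only standard, use T/T₀ and assess specificity with paired pre-immune sera.

The algebra is exact, but the envelope advice rests on slender evidence. Measure s for RdPro too, and do not infer a problem with human sera or purified antibodies.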